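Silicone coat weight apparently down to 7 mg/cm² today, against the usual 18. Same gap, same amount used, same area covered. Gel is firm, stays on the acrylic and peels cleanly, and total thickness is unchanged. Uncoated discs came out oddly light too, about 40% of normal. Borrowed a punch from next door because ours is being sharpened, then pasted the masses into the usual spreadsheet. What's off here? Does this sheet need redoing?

The borrowed punch is almost certainly smaller than yours, and the spreadsheet is still dividing by the old disc area. The sheet shouldn't need redoing. Your coat weight is 39% of normal and the uncoated discs have dropped by the same proportion, which a silicone coating fault couldn't cause.

1. Measure the cutting edge or a fresh disc with calipers. Expect about 62% of your usual diameter, such as 10 mm instead of 16 mm.
2. Recalculate the area as π × diameter²/4, with the diameter in centimetres. A 10 mm disc is 0.785 cm², against 2.01 cm² for 16 mm.
3. Subtract today's mean uncoated mass from the mean coated mass and divide by that area. You should get close to 18 mg/cm², in which case carry on with the sheet.

If the punches turn out to match, check the balance with a known weight, then look at the units and whether pasting overwrote a formula.

Correct any drug content or release results from this punch too, and add a diameter cell to the spreadsheet so it gets checked when yours comes back.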